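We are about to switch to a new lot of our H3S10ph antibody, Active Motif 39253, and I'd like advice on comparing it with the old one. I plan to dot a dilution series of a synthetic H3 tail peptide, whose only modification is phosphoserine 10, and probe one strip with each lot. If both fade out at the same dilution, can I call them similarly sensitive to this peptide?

Yes, that reading is sound.

This antibody runs into difficulty when lysine 9 is dimethylated, which prevents it from binding the phosphate next door. That matters in serum-starved IMR90 fibroblasts given EGF for 30 minutes, where the detectable increase is on tails bearing both marks. Cellular results vary from one lab to another, so anyone doing that experiment should check their lysates with a peptide-validated H3K9me2S10ph antibody as well.

Your peptide carries only S10ph. It has no neighbouring methyl mark, and it is exactly the form this antibody recognizes. A dual-mark antibody would not bind it and would add nothing.

Spot replicate nitrocellulose strips from a single dilution series. Use the two lots at the same working concentration, with identical blocking, incubation, washes and secondary antibody, and image the strips together. Subtract background, then compare the unsaturated spots and the smallest amount each lot detects. If those agree, record the lots as comparable on this peptide and start using the new one.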